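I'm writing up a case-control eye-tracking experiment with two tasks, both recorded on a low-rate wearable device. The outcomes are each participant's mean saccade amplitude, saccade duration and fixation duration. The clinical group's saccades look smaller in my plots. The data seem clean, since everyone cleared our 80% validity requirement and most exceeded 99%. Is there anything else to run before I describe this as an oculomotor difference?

Add each participant's percentage of invalid samples to the model as a continuous predictor. For each task, calculate it over the period you analyzed, then fit `outcome ~ group + age + sex` with and without `percent_invalid`. Publish both group coefficients and the loss slope, all with confidence intervals.

Saccades fill little of a recording, so even 1% loss can matter if it falls around them. Longer ones are hit more often, which can lower the averages in the group with more gaps. Your validity requirement doesn't equalize that loss. Adjust even if the disorder itself makes tracking harder, because a badly recorded movement is still a measurement error.

Also compare loss between groups with a rank-sum test, and plot each outcome against it. The groups must overlap in loss for adjustment to work. If a few people drive the slope, refit without them.

If significance disappears, note whether the coefficient shrank or its interval merely widened, and write that the difference cannot be separated from recording quality. You haven't proved an artifact, since loss may also follow symptom severity.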